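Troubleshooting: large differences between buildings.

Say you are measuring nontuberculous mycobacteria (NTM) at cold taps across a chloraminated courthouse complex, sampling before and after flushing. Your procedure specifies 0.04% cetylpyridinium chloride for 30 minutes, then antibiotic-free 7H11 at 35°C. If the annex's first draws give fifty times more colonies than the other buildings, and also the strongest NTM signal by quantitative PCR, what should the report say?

Stain and identify colonies before reporting any total as NTM. Under these culture conditions, one chloraminated city's highest first-draw counts overstate confirmed NTM at least tenfold, whereas its low-count buildings grow mostly NTM. Those high-count taps also hold the most NTM DNA, so PCR agreement cannot vouch for colonies. Only checking will tell whether the annex is similar.

1. Apply an acid-fast stain, which marks mycobacteria and some relatives, to about 20 random colonies each from first-draw and flushed plates. Include an NTM control.
2. If nearly all are positive, identify a few and retain the count if they are NTM.
3. Otherwise, select at least 10% of every sample's colonies at random. Run MALDI-TOF mass spectrometry with bead extraction and a mycobacterial library, accepting Bruker Biotyper scores of 1.6 or higher.
4. Stain unmatched isolates, and sequence hsp65 or rpoB from positives.
5. For each sample, calculate colonies × (NTM isolates ÷ isolates analyzed).

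A sharp drop does not establish that the water is low in NTM. Report both counts, together with the numbers of picks that stayed unidentified or did not regrow.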